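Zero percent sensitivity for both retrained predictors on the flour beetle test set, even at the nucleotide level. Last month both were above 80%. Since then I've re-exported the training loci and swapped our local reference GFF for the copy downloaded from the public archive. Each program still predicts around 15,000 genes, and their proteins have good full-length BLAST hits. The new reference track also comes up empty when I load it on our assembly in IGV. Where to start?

Start with the sequence names. The archive GFF almost certainly uses accessions where your assembly uses local names, which explains both the zero scores and the empty IGV track. The predictors themselves sound fine.

Compare column 1 of the GFF with your FASTA headers. If they differ, rename using the archive's assembly report, checking that sequence lengths match, then reload in IGV and rescore. Scoring against last month's GFF is a quick confirmation.

If the lengths differ, the annotation belongs to another assembly version, so transfer it with Liftoff or keep your old reference. There's no need to retrain.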